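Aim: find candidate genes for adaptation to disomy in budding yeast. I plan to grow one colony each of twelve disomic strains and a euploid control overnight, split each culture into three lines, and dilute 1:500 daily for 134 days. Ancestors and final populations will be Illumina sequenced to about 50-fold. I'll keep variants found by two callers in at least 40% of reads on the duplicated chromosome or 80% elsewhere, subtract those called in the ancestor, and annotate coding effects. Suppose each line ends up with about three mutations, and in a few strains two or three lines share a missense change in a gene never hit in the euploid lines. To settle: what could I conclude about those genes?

These genes are candidates, but an identical change in sibling lines should count as one mutational event. It does not demonstrate parallel evolution or a benefit specific to disomy.

The three lines share a colony and an overnight culture, roughly 25 to 30 generations in which mutations can arise before the split. Would subtracting the ancestor remove those? At 50-fold coverage, even a variant at 1% usually gives one read or none. Yet a variant at one in 100,000 with a 10% advantage could take over in roughly 150 generations, and this experiment runs for about 1,200. It could enter all three lines and look new in each.

Independent adaptation usually hits different positions in a gene, unless very few substitutions give the benefit. The same substitution, confined to lines from one starter, is more simply explained by common descent. Its rise suggests selection, although it could be a passenger alongside another mutation. Absence from the euploids adds little, since their nine or so mutations would miss almost all of the roughly 6,000 genes anyway.

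I will therefore start each line from its own colony and rank genes by independent hits, especially different alleles. For any lines already split, deep targeted sequencing of the starter could confirm a pre-existing variant, although a negative would not exclude one. Calling a gene an adaptation to disomy will require rebuilding the allele in both ancestors and finding a larger benefit in the disome.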